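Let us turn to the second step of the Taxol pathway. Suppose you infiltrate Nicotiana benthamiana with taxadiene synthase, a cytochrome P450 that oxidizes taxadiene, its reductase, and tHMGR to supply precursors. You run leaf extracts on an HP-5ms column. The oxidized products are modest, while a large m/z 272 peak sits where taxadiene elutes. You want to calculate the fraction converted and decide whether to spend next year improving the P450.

That fraction has leftover taxadiene in its denominator, so ask whether the big peak really is leftover taxadiene. HMGR, particularly the truncated form, makes these leaves accumulate a compound of their own. It comes off about a tenth of a minute early and also gives 272, 257, 122 and 107. Count it as substrate, and a good P450 looks poor. More replicates will only repeat the mistake.

So infiltrate some leaves with tHMGR and no synthase. Anything they put in that window cannot be your substrate. Run empty vector, synthase alone and synthase plus tHMGR alongside, all in full scan. Now lay 218, 203, 175 and 147 over the 272 trace. Those ions mark the host compound, and you should watch for them at the front of the peak.

If both compounds are there, mix the tHMGR-only and synthase-only extracts, and change the ramp or column until you see two peaks. Rerun your P450 samples that way. Only then divide moles of products by moles of products plus true taxadiene. If you cannot separate them, you do not yet know the conversion.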